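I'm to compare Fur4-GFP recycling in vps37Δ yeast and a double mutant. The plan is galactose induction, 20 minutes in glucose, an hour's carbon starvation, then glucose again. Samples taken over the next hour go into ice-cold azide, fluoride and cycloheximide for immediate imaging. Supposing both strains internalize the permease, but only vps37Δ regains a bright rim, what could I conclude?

Fresh synthesis is an unlikely source of that rim, since glucose represses the promoter.

I do see an inhibitor in a trafficking assay, and inhibitors can disturb the movement being measured. Cycloheximide present during refeeding makes Fur4 recycling undetectable even in vps37Δ, so a dark rim could be the drug's doing.

But for that it must reach cells while the permease is still travelling. Mine meet it only in the stop solution, where cold and energy depletion halt vesicle traffic anyway. The whole recovery takes place under promoter shutoff alone, as a recycling measurement should.

I'll run it as written, and would conclude that the second mutation impairs Fur4's return to the surface.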